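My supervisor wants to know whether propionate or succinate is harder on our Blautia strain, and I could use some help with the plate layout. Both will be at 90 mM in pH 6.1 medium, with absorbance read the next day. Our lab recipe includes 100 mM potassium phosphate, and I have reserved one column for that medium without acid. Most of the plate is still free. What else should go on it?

The standard layout uses one strong buffer and an acid-free column, but it cannot show whether the buffer changes what the acids do. Phosphate can be harmless in that column while turning partial inhibition into no growth, or a slight benefit into a large loss.

Fill your spare wells with a grid of propionate, succinate and no acid against 0, 10, 50 and 100 mM phosphate. Give each combination three independent cultures and a cell-free blank. Bring every mixture to pH 6.1, checking after sterilization and equilibration, and after incubation.

Divide blanked readings by the no-acid value at matching phosphate, and test the acid-by-phosphate term in a model of absorbance. Rely on the least phosphate that holds pH within 0.2–0.3 units if its neighbors agree. Otherwise, show all levels with final pH.

Add separate sodium chloride wells matching each acid's ionic strength, which is half the sum of each ion's molarity times its squared charge. Support for this interaction is sparse, so your grid is the real test for Blautia.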